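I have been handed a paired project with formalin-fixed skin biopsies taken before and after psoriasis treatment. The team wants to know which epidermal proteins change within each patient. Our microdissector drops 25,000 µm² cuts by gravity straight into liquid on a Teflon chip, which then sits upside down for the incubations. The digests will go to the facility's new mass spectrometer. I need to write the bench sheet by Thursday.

A bench sheet copied from my tube protocol would probably shorten the protein list, and I might blame the new instrument. My habit is 2 µL of 100 mM triethylammonium bicarbonate (TEAB) with 0.1% dodecyl maltoside (DDM) to keep protein off the walls. These drops hang from a small patch of Teflon, however, so there should be little adsorption to block. Detergent also weakens the surface tension holding them up.

Could I compromise on a trace, or add it after heating? Both tend to cost identifications too. My default should be no DDM, with weaker buffer and a larger drop.

1. Because I am collecting into liquid, I will dispense 15 µL of plain 25 mM TEAB and finish cutting within 40 minutes. Open drops lose about 0.13 µL per minute, and I am aiming for roughly 13 µL.
2. I will invert the chip over a prechilled 96-well plate, where trapped vapour limits drying.
3. I will heat it on a 90 °C block for 40 minutes, lid off, and allow five minutes to cool. The drops should still hang and be only about 1 µL smaller.
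4. I will add 2.5 µL of trypsin/Lys-C at 10 ng/µL and digest in the hanging drops for an hour at 37 °C.
5. I will stop digestion with 1 µL of 10% formic acid and spin into conditioned C18 tips for one minute at 800 × g.
6. I will search without fixed cysteine alkylation, since nothing was alkylated.

Labs have had mixed results with omitting DDM, and skin could behave differently. Before touching the pairs, I will try zero, 0.02% and 0.1% on five matched spare regions apiece, with reagent and empty-membrane blanks. Separate searches will let me compare identifications, coefficients of variation and missed cleavages fairly.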